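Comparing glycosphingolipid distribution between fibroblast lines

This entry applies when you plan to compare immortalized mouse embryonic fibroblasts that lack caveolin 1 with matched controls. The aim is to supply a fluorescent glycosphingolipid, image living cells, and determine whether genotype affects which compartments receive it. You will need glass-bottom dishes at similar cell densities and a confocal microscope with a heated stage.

The customary 15-minute labeling can miss a real difference. Some knockout lines look normal at that point but amass lipid in late endosomes or lysosomes when loaded for hours.

1. Begin with one probe and a few dishes. The effect is not consistent across laboratories and needs confirming in our stocks.
2. Add 5 µM albumin-complexed BODIPY-GM1 or BODIPY-lactosylceramide for 3 hours at 37 °C. This step matters most, because the difference takes hours to develop.
3. Wash and chase for 1 hour at 37 °C, so that recently internalized probe can move onward.
4. Image live with 20 nM LysoTracker Deep Red to locate acidic compartments.
5. Include binding on ice and 15-minute uptake. These expose major labeling differences, though they can miss small ones that accumulate.
6. Conceal genotypes to prevent bias, and calculate the fraction of each cell's probe signal overlapping LysoTracker at both loading times.
7. Decide from the timing. With comparable labeling, an early difference or none at all gives no grounds to assume a late sorting defect. If knockout overlap is higher only after prolonged loading, adopt the protocol and scale up.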